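A veterinary immunologist would naturally assume that chilled cattle blood will keep until evening. However, its neutrophils, which are short-lived white cells, enter programmed death within hours. Cells isolated after a working day are less viable and respond more weakly.

An analyst might likewise assume that storage can only lower a metabolite. Yet NAD+ can rise in frozen water extracts of dried blood, probably because surviving enzymes produce it. Cold does not guarantee a pause, and the resulting change can run either way.

**Exercise**

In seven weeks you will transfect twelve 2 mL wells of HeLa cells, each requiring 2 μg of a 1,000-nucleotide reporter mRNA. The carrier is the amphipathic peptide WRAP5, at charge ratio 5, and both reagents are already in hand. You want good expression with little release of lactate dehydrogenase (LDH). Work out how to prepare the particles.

**Solution**

The exercise leaves open how long the ingredients spend together. As mobile components redistribute, their first arrangement gives way to later ones, so this choice can alter the product. The particle suspension is our blood tube or extract, and what fades is probably membrane-damaging free peptide. Mixing at the last minute would cost roughly 20–40% of maximal LDH release.

The blood examples call for prompt processing, but here delay happens to help. WRAP5 particles aged 30–90 days at 4 °C cause very little release and still express well. Storage time therefore belongs in the recipe, though the size of the benefit is uncertain.

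Start this week. Twelve wells need 24 μg of mRNA and, at 3 nmol per microgram, 72 nmol of peptide. Scale up to allow a pilot, and reserve unmixed reagents. Dilute each to equal volumes in 5% glucose, add mRNA to peptide, wait 30 minutes, sonicate for five, and refrigerate. After a month, test against fresh particles, looking for lower LDH with adequate expression.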